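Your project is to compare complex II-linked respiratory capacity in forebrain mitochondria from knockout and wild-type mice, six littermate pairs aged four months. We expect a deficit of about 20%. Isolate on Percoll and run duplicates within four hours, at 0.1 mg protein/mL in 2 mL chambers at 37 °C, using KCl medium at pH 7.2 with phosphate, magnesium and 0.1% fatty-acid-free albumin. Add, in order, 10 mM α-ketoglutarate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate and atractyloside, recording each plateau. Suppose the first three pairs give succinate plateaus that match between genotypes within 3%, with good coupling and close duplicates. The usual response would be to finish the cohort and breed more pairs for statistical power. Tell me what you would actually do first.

The electrode reports oxygen consumption by the whole pathway, so I need to know whether complex II is setting this plateau. If something else sets it in both genotypes, more mice would only measure the wrong limit more precisely.

Damaged preparations seem unlikely given the good coupling and close duplicates. Rotenone should remove the contribution of the earlier NADH-linked substrates. Oxygen could run low in such a long sequence, but exhaustion would give a collapsing rate rather than a steady plateau that responds to atractyloside. Three pairs cannot prove equality, yet agreement within 3% hardly looks like a 20% deficit lost in noise.

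The order of additions concerns me more. These mitochondria respire on malate with ADP before they meet succinate, which can generate oxaloacetate, a tightly binding inhibitor of complex II. Rotenone curbs further production and succinate gradually reactivates the enzyme, so this may clear. However, the 2 mM malate remains, competing with succinate for entry and supplying fumarate, the reaction product. The plateau could therefore reflect transport or inhibition as much as enzyme capacity. Equal fractional inhibition would preserve a deficit, but a shared transport limit could conceal it.

I also notice that the rate is only ever measured while coupled to ATP synthesis. The synthase, nucleotide translocase and downstream chain all share control, so a 20% loss of complex II could produce a much smaller fall in oxygen flux. Good coupling does not exclude this, and atractyloside only shows me the leak rate. I have a real risk of masking, though no evidence yet that a deficit exists.

I would hold the breeding and use the next scheduled pair to run the original sequence beside chambers given only rotenone and succinate, followed by ADP and a stepwise uncoupler titration to maximum rate. If a gap opens, I would finish the cohort with that protocol, and if the rates still match, I would finish it expecting no large respiratory deficit. I am confident this comparison should come first, but unsure that it will reveal a difference.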